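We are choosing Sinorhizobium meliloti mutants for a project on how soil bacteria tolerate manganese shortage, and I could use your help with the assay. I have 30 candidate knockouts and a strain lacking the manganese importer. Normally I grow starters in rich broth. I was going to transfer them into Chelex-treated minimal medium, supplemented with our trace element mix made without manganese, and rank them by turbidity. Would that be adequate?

I would drop the trace mix from the limited condition. Its iron could cover for missing manganese, and just 1 µM can erase a mutant's growth defect. That effect rests on a single gene in another species, so test it directly in your rhizobia.

Make a stripped base with magnesium and calcium restored and with manganese, iron and zinc omitted. Keep essential vitamins and any cobalt your strain requires. Grow the starters in this base, since broth lets cells carry metals into the assay. Dilute 1:100 into unsupplemented base, three separate 1 µM metal additions, and a combined control.

Try wild type and your importer mutant first. Should wild type hardly grow, titrate in the least supplement that gives usable curves, checking that the mutant remains impaired.

Rank knockouts by their blank-corrected turbidity divided by wild type's, measured before saturation. Retain those with a low ratio that manganese raises, whether or not iron raises it too. To tie each defect to manganese, move the knockout into the importer-deficient strain and look for a larger defect relative to that parent.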